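Can a stricter test give a less accurate answer? Biochemists sometimes accept two proteins as partners only if capturing either one brings down the other. Real partners often fail in one direction, perhaps because they separate during capture, and the complex appears to have too few members.

Genome modellers likewise drop infrequent contacts between chromosomes as noise. Collectively these contacts fix where chromosomes lie, so the models misplace them. In each case, the rejects include a distinct class of real signal.

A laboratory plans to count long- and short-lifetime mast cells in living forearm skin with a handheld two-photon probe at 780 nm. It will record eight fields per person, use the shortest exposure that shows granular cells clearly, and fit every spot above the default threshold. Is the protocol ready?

These settings are satisfied by the easiest cases, so any weaker class will vanish before it is examined. The threshold acts as the two-way requirement did, and dim cells, like infrequent contacts, will be taken for noise. The long-lifetime count is the likely casualty.

That suspicion comes from living dermis at 760 nm, where short-lifetime cells are about 2.5 to 2.7 times brighter, an unexplained reversal of their rank in unsensitized cultures. A new probe and wavelength require a new ratio. Measure both groups at matched depths, and fit exposure and threshold to the dimmer, budgeting for about threefold longer frames at fixed, safe power. Then repeat some fields with more exposure and a lower threshold. The long-lifetime fraction should hold steady if the settings are adequate.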